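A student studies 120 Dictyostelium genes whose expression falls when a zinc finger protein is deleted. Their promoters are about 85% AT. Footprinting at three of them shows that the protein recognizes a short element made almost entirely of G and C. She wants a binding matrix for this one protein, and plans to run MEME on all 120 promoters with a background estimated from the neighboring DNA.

Question 1. Under what circumstances can a background like hers conceal a real motif?

Answer. It can do so when the motif shares the bias of the surrounding DNA. Short AT-rich sites arise so readily in AT-rich promoters that a modest excess is lost during discovery. Someone seeking those sites should try more than one background, gather all the candidates, and test for compositional effects later.

Question 2. Is her target at risk in this way?

Answer. No, it is not. The footprints show a GC-rich element, and that is the only one she wants. Her model considers such words rare, so their recurrence will be conspicuous. It also usefully discounts the abundant runs of A and T.

Question 3. What should she do next?

Answer. She should run the search as planned, with the local background alone. She should then verify that the resulting matrix matches the three footprinted sites, and that its matches are more frequent in her promoters than in those of unaffected genes.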